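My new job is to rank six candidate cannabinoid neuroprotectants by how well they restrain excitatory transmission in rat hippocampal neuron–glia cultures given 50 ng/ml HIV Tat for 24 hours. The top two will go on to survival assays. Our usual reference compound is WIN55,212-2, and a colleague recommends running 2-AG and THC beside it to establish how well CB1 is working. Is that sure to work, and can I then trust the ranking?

Yes, those two agonists reveal the loss of function that at least one form of Tat causes at these synapses. 2-AG becomes roughly four times less potent and THC loses most of its effect, while WIN55,212-2 (WIN) keeps its EC50 and maximum. With WIN as my only reference, I could assume CB1 was intact and wrongly carry over a ranking from untreated dishes. The comparison won't identify the molecular defect or predict how each candidate behaves. Nor is the pattern the same in every lab, so I'll check ours.

First, I'll compare treated and control sister cultures at 0.1 Hz, using 1 µM THC and half-maximal WIN and 2-AG. I'll find those concentrations in controls, starting near 8 nM and 0.4 µM. If all three agree, whether normal or weakened, WIN isn't hiding anything here. Normal WIN with a weaker response to either of the others means I can't rely on WIN alone.

Second, I'll confirm with full curves. For 2-AG I'll stimulate at 0.5 Hz and extend beyond both expected EC50 values, about 0.4 and 1.6 µM, since high concentrations still inhibit strongly. THC gets 0.1–1 µM at 0.1 Hz.

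Third, if only 2-AG is weaker, I'll give both groups 1 µM JZL184 for 24 hours to inhibit monoacylglycerol lipase, then retest at 0.2 µM. A deficit that vanishes points to faster breakdown. One that stays, as it does with Tat, argues against breakdown by that enzyme.

Fourth, and most important for the ranking, every candidate gets its own curve in both groups. WIN's high efficacy is probably what protects its response, but I can't assume that other strong agonists share that protection.

I'll rank the six by potency and maximal inhibition in the Tat-treated dishes, and send the best two on to the survival assays.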